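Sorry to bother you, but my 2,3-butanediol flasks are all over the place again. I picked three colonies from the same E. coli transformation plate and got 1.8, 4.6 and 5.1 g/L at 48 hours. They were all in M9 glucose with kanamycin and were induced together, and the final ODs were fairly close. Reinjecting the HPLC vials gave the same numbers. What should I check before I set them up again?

My best bet is that the 1.8 g/L colony carries a damaged plasmid or a mixed population, since leaky pathway expression favours cells that stop producing. The 4.6 and 5.1 are ordinary scatter, and kanamycin only selects for the marker.

First, look at your existing chromatograms for acetoin, glucose and acetate. If acetoin accounts for the missing butanediol, the flask probably got more oxygen, or its dehydrogenase is failing. Leftover glucose with high acetate and low pH suggests acid stalling, which extra buffer such as 100 mM MOPS helps, although a broken pathway also causes acidification. Check that you summed the butanediol isomers if they separate.

Then streak all three clones, miniprep them and send them for whole-plasmid sequencing, including the low flask's final culture if you kept it. Rerun each in triplicate with identical flasks, closures, fill volumes and induction OD. If low production follows the clone, drop it. If it moves between flasks, look at aeration and starter age.

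For future runs, make glycerol stocks of a verified good clone from an uninduced, glucose-containing culture and always start from those. If duds keep appearing, retransform with verified plasmid and try tighter repression or a lower copy number.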